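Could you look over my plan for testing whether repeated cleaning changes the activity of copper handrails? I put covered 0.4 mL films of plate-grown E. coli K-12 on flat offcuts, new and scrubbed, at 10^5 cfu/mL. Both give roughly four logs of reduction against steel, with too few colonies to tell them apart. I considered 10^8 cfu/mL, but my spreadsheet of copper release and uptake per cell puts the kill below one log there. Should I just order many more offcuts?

Taking the spreadsheet at face value would make you discard the easiest fix. It treats copper as a dose that cells can use up, whereas wet metal tends to kill a similar fraction of E. coli across a wide density range. Continued ion release is one possible reason.

Plan on survivors = density × volume × 10^(−R), where R = log10(steel count / copper count). With R = 4, moving to 10^8 cfu/mL takes you from four survivors to about 4,000.

Above all, collect the extra cells from plates, using 1/500 nutrient broth, and keep your exposure time. Switching to a liquid culture would give hardier cells, and you might blame the weaker kill on crowding.

Not every lab finds density unimportant, and the supporting data are few. Try 10^6, 10^7 and 10^8 cfu/mL on both surfaces with three independent cultures. For each surface, regress R on log10 density and check that the slope's confidence interval excludes shifts as large as the cleaning effect you care about. Always expose new and scrubbed pieces together, as separate runs can differ by a log.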